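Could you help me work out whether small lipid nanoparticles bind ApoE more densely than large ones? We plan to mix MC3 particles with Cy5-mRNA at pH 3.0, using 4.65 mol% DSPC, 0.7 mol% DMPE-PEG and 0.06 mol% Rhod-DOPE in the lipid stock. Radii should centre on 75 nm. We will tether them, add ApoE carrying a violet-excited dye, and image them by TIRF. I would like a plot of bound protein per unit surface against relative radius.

Your plot needs a separate label for area, because in these particles premixed Rhod-DOPE reports volume. Its brightness grows roughly with radius cubed, just as the mRNA signal does. If ApoE coated every particle equally densely, dividing by rhodamine would make the coat look half as dense at twice the radius, and you would report a false preference for small particles.

1. Replace half the DMPE-PEG with Atto-488-DMPE-PEG, giving 0.35 mol% of each and leaving the total at 0.7 mol%. This label's fluorescence grows roughly with radius squared. Keep the Rhod-DOPE.

2. Image Atto-488, rhodamine and Cy5 before adding protein, and then image ApoE on the same particles.

3. Subtract background, and correct for bleed-through and for the decay of the evanescent field.

4. Use Cy5 to set aside cargo-poor particles. Expect up to about a tenth, spread across all sizes. Their rhodamine is only somewhat dimmer, so that channel won't pick them out.

5. Plot the log intensity of each lipid dye against log Cy5 intensity. With uniform loading, expect a slope near 1 for rhodamine, meaning a nearly constant cargo-to-rhodamine ratio, and about 2/3 for Atto-488.

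6. Calculate relative radius as (rhodamine intensity / median rhodamine intensity)^(1/3). A square root would stretch a twofold radius difference to nearly threefold.

7. Limit the comparison to radii up to 115 nm, beyond which neither scaling should be assumed. If your median radius is 75 nm, that limit is about 3.6 times the median rhodamine brightness.

8. Divide each particle's ApoE intensity by its initial Atto-488 intensity to get relative protein per unit area.

Plot that last ratio against the cube-root radius, and conclude that small particles bind ApoE more densely only if it falls as radius rises.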